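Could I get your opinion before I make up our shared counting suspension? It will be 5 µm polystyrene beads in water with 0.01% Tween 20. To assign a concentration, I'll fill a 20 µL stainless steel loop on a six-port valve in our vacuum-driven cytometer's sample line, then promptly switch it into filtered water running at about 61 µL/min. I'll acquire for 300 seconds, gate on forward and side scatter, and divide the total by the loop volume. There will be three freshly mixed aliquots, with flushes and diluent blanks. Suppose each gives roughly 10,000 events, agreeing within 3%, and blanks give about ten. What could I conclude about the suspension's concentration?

Because you count the loop's whole contents, the exact flow rate matters little, provided the beads arrive in time. At 61 µL/min, one loop volume passes in about 20 seconds, so 300 seconds provides roughly fifteen volumes. Laminar flow leaves a slow tail near the wall, but the fraction remaining in an ideal straight tube is about one divided by four times the number of volumes passed, or under 2%.

Settling could lengthen that tail. These beads sink at roughly 0.7 µm/s, or 14 µm during a typical passage, against a likely bore of 250–500 µm. Only those starting near the bottom wall will reach it, and uncoated beads wetted with Tween should mostly keep rolling. With prompt switching, I would roughly estimate a loss of several percent, too little to spoil a working counting suspension.

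The detector should also keep up. The peak rate will be around 500 beads per second, or one every 2 milliseconds, against detection times of tens of microseconds. That implies coincidence of roughly 1% at the peak. Your blanks contribute only 0.1%, and counting noise of 1% is compatible with the 3% agreement.

You could reasonably assign about 500 beads per µL, or 5 × 10⁵ per mL. The 3% describes repeatability, while absolute accuracy also depends on the loop's true volume and the small losses above. The time trace you already collect should show an early peak fading to near background by the end.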